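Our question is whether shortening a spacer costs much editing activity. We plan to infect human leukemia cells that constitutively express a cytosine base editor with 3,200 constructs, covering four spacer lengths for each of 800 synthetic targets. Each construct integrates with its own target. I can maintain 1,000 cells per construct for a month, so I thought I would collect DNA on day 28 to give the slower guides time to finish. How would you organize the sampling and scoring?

Build your measurement around days 10–17. In screens like yours, average editing falls and replicates agree less from about three weeks after infection, even with coverage maintained. Each edit is permanent, but the edited fraction also depends on which cells multiply. Your 1,000 cells per construct limit drift without preventing selection, so day 28 is a poor time to look for small differences between spacers.

1. Infect two replicates separately and passage them above starting coverage.
2. Freeze pellets every three or four days, including days 10, 14 and 17.
3. Compare mean C-to-T editing, replicate correlation at target positions 4–8, and correlation between days. Exclude late harvests where editing or agreement falls.
4. Remove guides with fewer than 100 reads in any retained sample, then sum each guide's edited and total reads across the stable days within each replicate.
5. Recheck agreement before summing the replicates, since successive harvests of one culture are not independent.

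Expect days 10, 14 and 17 to agree closely, and compare your four spacer lengths using the edited fractions from that pool.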